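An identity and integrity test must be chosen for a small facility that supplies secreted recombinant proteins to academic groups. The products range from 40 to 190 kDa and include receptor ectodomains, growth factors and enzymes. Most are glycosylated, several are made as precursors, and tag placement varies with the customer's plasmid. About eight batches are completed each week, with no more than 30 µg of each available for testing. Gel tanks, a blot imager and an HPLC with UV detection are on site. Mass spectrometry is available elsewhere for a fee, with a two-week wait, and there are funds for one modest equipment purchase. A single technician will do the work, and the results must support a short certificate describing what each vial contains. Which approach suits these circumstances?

I would make SDS-PAGE the routine test, with reduced, nonreduced and PNGase F-treated reduced lanes, backed by a western blot for identity. This covers your size range, screens for precursor processing and clipping, and lets one technician finish eight batches in about two days. Routine outside mass spectrometry would delay every release by two weeks.

Load about 2 µg per lane on 4 to 12% Bis-Tris gels and stain with Coomassie. The nonreduced lane shows disulfide-linked assemblies, reduction separates their chains, and deglycosylation allows comparison with calculated masses. Include an enzyme-only lane, since PNGase F runs near 35 kDa, and a retained reference batch when available. Use MES buffer when small chains are expected, and remember that O-glycans will remain.

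Blot 50 to 100 ng with a product-specific antibody where possible, asking customers to supply one. A tag antibody is a useful fallback, but it only identifies tagged species and can miss an entire processed chain. Collect each construct's sequence, tag position and expected cleavage sites beforehand, so that acceptable bands are defined before testing.

An uncleaved precursor can occasionally run faster after reduction, mimicking loss of a small chain. Before calling it processed, look for the released chain and blot for a tag or epitope on it. Signal remaining in the large reduced band indicates precursor. If this is inconclusive, request intact masses with and without reduction to see whether the chain's mass is lost.

Spend the equipment money on an analytical size-exclusion column and guard for the HPLC, with pores around 200 to 300 Å. Injecting 5 to 10 µg and monitoring at 214 or 280 nm reveals noncovalent aggregates that gels miss. The whole package then uses under 20 µg, leaving enough for a repeat gel.

Send the first batch of each new construct for peptide mapping by LC-MS/MS, and do the same for unexplained bands. An excised gel band usually suffices. This matters most when no specific antibody exists, and you can issue a provisional certificate while waiting.

The certificate should give concentration, buffer, expected and observed band sizes, estimated purity, approximate proportion processed and size-exclusion main peak percentage, with a gel image. Write "processing not established" if a shift on reduction is the only evidence. State the basis of identity, using "consistent with the expected product" for size and tag evidence alone, and say that activity was not tested.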